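The purpose of growing Cht3-deficient Candida on Winge agar is to get countable yeast. In rich broth these mutants stay joined, so a cytometer logs each cluster as one bright cell. On the poor agar they separate, though nobody knows why, and a microscope check confirms it.

My other reading was on cloned environmental DNA. Two unrelated inserts can sit in one circle, and short-read assembly hides the boundaries by merging the carrier copies between them. I notice that both methods silently treat a composite as one item.

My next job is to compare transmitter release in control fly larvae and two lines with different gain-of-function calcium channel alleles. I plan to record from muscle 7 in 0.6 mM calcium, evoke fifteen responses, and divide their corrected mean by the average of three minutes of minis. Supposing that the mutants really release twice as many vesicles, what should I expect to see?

I too would be letting an event stand for a unit without looking inside it. Composites always put too much in the denominator. My mini corresponds to the cluster and my vesicle to the cell. If mutant minis average a little over twice the single-vesicle size, as they can, the doubling would vanish and I would report roughly normal release.

I'd like a blocker to be my Winge agar, but tetrodotoxin and calcium removal only get rid of the giant events. The remaining minis stay inflated, probably by multivesicular release, although the evidence is indirect. I'll use evoked responses instead, starting at 0.14 mM calcium and titrating all three genotypes separately to about 80% failures. With about 100 successes per recording, I'll take the first peak above failures as quantal size, measuring it in both alleles without assuming 0.7 mV for either.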